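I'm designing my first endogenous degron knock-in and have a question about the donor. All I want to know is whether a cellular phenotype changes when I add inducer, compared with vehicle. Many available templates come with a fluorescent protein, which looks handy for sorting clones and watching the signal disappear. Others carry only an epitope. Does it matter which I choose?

It can decide whether you see an effect at all. Choose a linker, a minimal degron and a short epitope such as HA, unless you need live images of the target.

A fluorescent fusion can be partly inactive from the start. In an assay that demands high activity, the vehicle control then acts like a knockdown and the measured effect shrinks toward zero, even while degradation works and other phenotypes respond.

You can manage without the fluorescence. Enrich with a separately expressed drug marker or transient fluorescent Cas9, clone, genotype, and follow depletion by blotting for the epitope.

Then run parent and tagged cells, with and without inducer, in your exact assay for at least three biological replicates. From the untreated parent (P), tagged vehicle (V) and tagged induced (I) values, calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. You want a cost near zero and no inducer effect on the parent. Low V with similar I calls for another tag design or perturbation.

The case against size is suggestive only, so check small tags too, and keep any fluorescent line that passes.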